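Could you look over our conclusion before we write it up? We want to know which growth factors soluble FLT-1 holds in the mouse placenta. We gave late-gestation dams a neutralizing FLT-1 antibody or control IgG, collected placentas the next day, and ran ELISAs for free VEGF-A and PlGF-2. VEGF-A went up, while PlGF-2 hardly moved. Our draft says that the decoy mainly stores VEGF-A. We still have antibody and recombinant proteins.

The usual approach treats each rise as a measure of what was stored, which assumes that the antibody frees both ligands equally. Ignoring turnover, the rise is roughly the bound pool times the fraction displaced. That fraction can differ even when binding sites overlap, so your placentas could contain plenty of PlGF-2 that never came off.

Your priority is to test release of each ligand separately.

1. Coat wells with recombinant FLT-1, block, and preload ligand, starting at 2 ng/ml for two hours at room temperature. Putting antibody in first would show only that it prevents binding.
2. Incubate for about six hours with ligand alone, ligand plus isotype IgG, or ligand plus antibody. Keep ligand constant and titrate antibody around the expected placental exposure.
3. Wash and detect retained ligand with biotinylated anti-ligand antibody and streptavidin-HRP, confirming a clear, unsaturated signal.
4. Subtract background and calculate the fraction displaced as 1 − (antibody signal / isotype signal).

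Then validate both ELISAs. Antibody spiked into the standards should leave the curves unchanged. Excess receptor should push the signal toward background, leaving a free fraction near Kd / (Kd + R), where R is the molar concentration of receptor sites. Neither check demonstrates displacement.

If VEGF-A is displaced, its rise supports sequestration without giving the pool size. If PlGF-2 is displaced, its flat level could reflect a small pool or fast clearance. Otherwise, that level excludes neither storage nor a biological role.

For resistant PlGF-2, use a validated displacer, measure complexes directly, or deplete the receptor. Knockdown aimed at the soluble isoform's unique region also distinguishes it from membrane FLT-1, which an ectodomain antibody cannot do. Kinase-deficient mice control for signaling, but their receptor still binds ligand.

Evidence for selective release is narrow, and its extent in tissue is unknown, so let your own plates guide the revision.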